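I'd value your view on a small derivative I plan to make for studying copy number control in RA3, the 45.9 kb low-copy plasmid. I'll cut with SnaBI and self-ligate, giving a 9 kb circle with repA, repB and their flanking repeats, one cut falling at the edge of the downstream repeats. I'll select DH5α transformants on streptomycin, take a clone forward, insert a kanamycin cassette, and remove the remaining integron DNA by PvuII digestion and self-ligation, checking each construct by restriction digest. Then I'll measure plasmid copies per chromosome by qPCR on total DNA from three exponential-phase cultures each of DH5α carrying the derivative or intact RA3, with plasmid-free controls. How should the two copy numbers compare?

Let's start with what qPCR counts: plasmid target sequences per chromosomal target, averaged over the culture. Equal values would be natural if our circle carried the whole control system unchanged, but the assay cannot tell us whether it does.

Now we draw the cut at the edge of the downstream repeats. We keep the genes and repeats, but replace the DNA immediately beside them and discard the backbone's regulators. Origins often depend on neighbouring transcription and local supercoiling, and repeats can restrain replication by binding initiator. With no margin at that end, we may well change how the origin fires. The cassette insertion and PvuII deletion then alter its surroundings again.

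Next comes the selection. If the trimmed circle replicates poorly, streptomycin will still give us colonies, but it will favour variants that compensate, for example by making more RepB. We then take one clone forward, fixing any such change in every later construct. A point mutation would pass our digests, and three cultures would simply agree about the same mutant. One change in a repressor or promoter can shift copy number severalfold, so this is large enough to matter.

Could losing the partition system pull the reading down instead? Plasmid-free cells would dilute the signal, but under kanamycin selection that should be modest and unlikely to hide a severalfold rise.

We therefore shouldn't expect a match. My best prediction is that the recovered derivative will have a higher copy number than RA3, plausibly severalfold or more, although only measurement can settle the direction and size. Before treating it as a model of normal control, we should note whether initial transformants are unusually scarce, fully sequence and measure several independent clones against RA3, and build a version retaining more native DNA beyond the downstream repeats.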